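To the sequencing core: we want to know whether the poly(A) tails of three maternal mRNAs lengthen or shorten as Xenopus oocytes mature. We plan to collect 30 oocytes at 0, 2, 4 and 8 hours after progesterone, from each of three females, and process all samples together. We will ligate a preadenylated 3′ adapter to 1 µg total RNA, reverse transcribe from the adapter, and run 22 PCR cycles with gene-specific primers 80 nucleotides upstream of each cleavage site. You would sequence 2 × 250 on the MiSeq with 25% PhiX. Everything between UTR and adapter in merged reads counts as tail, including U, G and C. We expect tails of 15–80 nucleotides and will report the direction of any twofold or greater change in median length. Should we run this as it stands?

Let's start with whether we could lose the very molecules that change. Oligo(dT) selection would discard short tails, but we are ligating to total RNA, so even fully deadenylated messages remain visible. Those are generally stable in Xenopus oocytes, which makes it unlikely that shortening would be hidden by decay. Counting U, G and C also keeps mixed tails and isolated miscalls from truncating our measurement.

Next we can consider primer distance. Very close to the cleavage site, we would have too little sequence to identify the transcript and establish good base calling, while very far away we would run out of read. With 80 nucleotides of UTR and 15 to 80 of tail, we have 95 to 160 bases plus adapter, so both reads span the insert with room for longer tails. Low diversity is a concern with three amplicons, but 25% PhiX is a reasonable allowance.

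Amplification has a similar tradeoff. Too few cycles give too little library, whereas too many favor short products and accumulate slippage. Twenty-two cycles from 1 µg is moderate, and processing everything together should keep the bias similar across time points. It may compress a difference, but is unlikely to reverse a twofold shift in the median.

The homopolymer itself deserves the most thought. Read quality falls through long A runs, so the longest tails may be miscounted or merge less often. That would matter if we wanted exact lengths, small differences or tails of several hundred bases. We want only the direction of large changes in fairly short tails, with known sequence marking both ends, so it does not justify a different method.

Finally, females differ in maturation speed. Sampling only early could miss the response, and sampling only late could miss a transient one, but 0, 2, 4 and 8 hours spans typical maturation. Pools of 30 smooth out differences between oocytes, and three females give us independent time courses, each with its own baseline.

We can be confident that this design suits the directional question being asked, so we should run it as it stands.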